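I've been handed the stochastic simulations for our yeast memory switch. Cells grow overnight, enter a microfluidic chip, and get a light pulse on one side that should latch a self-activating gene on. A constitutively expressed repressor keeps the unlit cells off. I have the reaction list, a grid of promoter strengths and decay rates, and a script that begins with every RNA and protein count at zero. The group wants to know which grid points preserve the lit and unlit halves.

After a night of growth, these cells already contain repressor. The script makes them synthesize it afresh, so leaky activator could latch in unlit cells and I'd throw out sound designs. I need resting levels recalculated at every grid point. Repressor RNA is transcription rate divided by RNA loss rate, and protein is that RNA level times translation rate divided by protein loss rate, including dilution. I'll center the initial counts there and leave the switch uninduced. I don't know how much this matters in our circuit, so I'll report the all-zero runs alongside.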